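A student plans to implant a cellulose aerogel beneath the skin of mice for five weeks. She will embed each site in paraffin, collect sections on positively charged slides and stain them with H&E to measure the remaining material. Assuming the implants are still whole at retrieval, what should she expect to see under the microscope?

A stained section shows only the material that stayed on the slide.

1. Will she see whole implants?

Possibly, but detachment is a risk. Polyurea-crosslinked silica aerogel in rat paraffin sections readily leaves poly-L-lysine, silane and Superfrost slides during H&E, yet stays on egg albumin-coated glass. Cellulose may behave differently.

2. How can she find out?

She should alternate implant-containing sections between her slides and albumin, dry and stain them together, and inspect before dewaxing and after coverslipping.

3. What should she then do?

She should use slides that retain the implant and never count a gap alone as degradation.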